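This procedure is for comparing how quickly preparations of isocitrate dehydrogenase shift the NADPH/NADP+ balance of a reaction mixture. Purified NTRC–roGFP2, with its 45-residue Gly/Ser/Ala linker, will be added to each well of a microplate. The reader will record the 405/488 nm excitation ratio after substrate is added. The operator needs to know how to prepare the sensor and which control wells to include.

1. Use the dimer fraction of the purified sensor, because the monomer does not respond to NADPH.

2. Keep the 45-residue linker. It is a problem when the sensor must accumulate in human mitochondria or plant chloroplasts, where the 30-residue version is needed. Here the protein is pipetted straight into wells, and the two versions respond essentially the same to NADPH.

3. Prepare an inactive control with the same linker and the reductase's four active-site cysteines changed to serines. It reveals signal changes that bypass the reductase.

4. Test both dimers with 500 μM NADPH. Dithiothreitol and peroxide cannot replace this test, because the inactive protein responds to them too.

5. Reduce the sensor fully with dithiothreitol and oxidize it fully with peroxide in separate wells. These readings set the limits of the ratio on your reader.

6. Include wells without dehydrogenase, read on the same schedule, so that drift is not counted as activity. Then run the enzyme comparison with the existing 45-residue sensor.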